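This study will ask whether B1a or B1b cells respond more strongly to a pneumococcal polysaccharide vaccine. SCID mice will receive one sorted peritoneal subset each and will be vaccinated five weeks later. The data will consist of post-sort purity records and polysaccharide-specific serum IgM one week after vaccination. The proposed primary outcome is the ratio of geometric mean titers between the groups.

Purity is recorded six weeks before antibody is measured. In lymphocyte-deficient hosts, B1a recipients can come to carry B1b cells as well, so even equal titers need not mean equal responses. Findings vary among laboratories, and we will check our own animals.

For every recipient, we will multiply live peritoneal lavage cells by the fractions that are CD5-positive and CD5-negative B1 cells, then compare composition with the input. If phenotypes persist, the titer ratio will compare subsets. Otherwise, we will report it by preparation transferred and credit neither subset from titers or final counts alone.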